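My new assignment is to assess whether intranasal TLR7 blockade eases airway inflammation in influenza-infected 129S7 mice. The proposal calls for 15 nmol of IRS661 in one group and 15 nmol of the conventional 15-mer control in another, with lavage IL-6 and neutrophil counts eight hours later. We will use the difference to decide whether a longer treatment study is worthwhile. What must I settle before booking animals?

Lavage IL-6 comes from the infection plus whatever the instilled oligo provokes. This dose of the 15-mer raises it in infected 129S7 mice, so even an ineffective inhibitor could look protective. That control also induces IL-6 unaided in mouse pDC cultures.

I'll try an equimolar, fully phosphorothioated IRS661 scramble, whose neutrality in airways I still have to demonstrate. My pilot will compare vehicle, 15-mer and scramble in infected and uninfected animals, measuring IL-6, IFN-α and neutrophils at our sampling time. I'll judge IRS661 against the scramble only if it mirrors vehicle throughout.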